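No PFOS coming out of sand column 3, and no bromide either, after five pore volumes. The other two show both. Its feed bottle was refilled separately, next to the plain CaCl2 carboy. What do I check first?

Check the feed bottle first, because it was probably refilled with plain CaCl2. Bromide should appear at about one pore volume, so missing both compounds after five suggests that neither went in.

Save a sample of that feed, then measure its bromide alongside a good feed and the carboy. Use ion chromatography or a bromide electrode, since the CaCl2 may mask any conductivity difference.

- If the feed has no bromide, replace it with verified spiked solution and restart the pore volume count. Provided the column never received PFOS, it has only had extra conditioning and needs no repacking.
- If the feed is correct, trace the tubing and valves to make sure column 3 actually draws from it, then sample at the inlet. Weigh a timed effluent collection to confirm that five pore volumes really passed.
- If bromide reaches the inlet and the flow is right, check the fraction labels and autosampler positions, then rerun a few fractions beside a known positive from another column.

Keep the fractions already collected. If any spiked feed entered before the refill, the earliest ones may hold a brief bromide pulse, and PFOS could still be in the sand. In that case, repack for a clean replicate. For the restart, fill all the feed bottles from one spiked batch.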